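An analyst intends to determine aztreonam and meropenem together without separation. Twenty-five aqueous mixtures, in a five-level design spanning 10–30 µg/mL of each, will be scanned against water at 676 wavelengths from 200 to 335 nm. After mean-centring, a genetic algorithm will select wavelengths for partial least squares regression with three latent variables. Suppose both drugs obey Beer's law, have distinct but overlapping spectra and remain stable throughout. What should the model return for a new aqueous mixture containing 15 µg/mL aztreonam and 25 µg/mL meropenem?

Under your assumptions, every spectrum is a weighted sum of two fixed spectra, plus measurement noise. Because their shapes differ, overlap does not prevent you from recovering both weights, provided the design varies the concentrations separately, as a standard five-level, 25-mixture design does.

The main concern is that a genetic algorithm searching 676 wavelengths with only 25 samples could select chance correlations. That becomes serious when the real signal is weak relative to noise. Here, a 20 µg/mL range should change absorbance by several tenths of a unit, against noise of roughly a few thousandths. Wavelengths carrying real concentration information will easily outperform accidental ones. Selection may make the cross-validation error look somewhat better than it is, but it should barely move a new prediction.

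The third latent variable is also one more than two ideal components require after mean-centring. It will probably describe a little baseline variation or noise, at a small cost in precision, while the first two carry nearly all the concentration information. Your new mixture lies inside the calibration range and uses the same solvent, so there is no extrapolation or unmodelled absorber.

You should get approximately 15 µg/mL aztreonam and 25 µg/mL meropenem, once the calibration means are added back. As a rough estimate, errors should be a few tenths of a µg/mL or less, depending mainly on how accurately the solutions are prepared and measured.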